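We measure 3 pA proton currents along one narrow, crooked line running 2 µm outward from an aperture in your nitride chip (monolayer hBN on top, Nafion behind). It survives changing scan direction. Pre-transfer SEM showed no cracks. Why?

Most likely you're tracing a wrinkle in the hBN, formed during transfer or Nafion coating and therefore absent from the SEM. Protons cross the curved, strained crystal readily, then follow the cavity beneath the fold back to the aperture, probably through trapped water. The nitride can be perfectly intact. Surviving a change of scan direction argues against a dragged electrolyte trail.

Overlay a tapping-mode AFM image on your current map. A ridge reaching the aperture would support a wrinkle. It may be only a few nanometres high and much narrower than your line, whose width is set by the meniscus. A slit would suggest torn hBN or nitride that cracked after imaging, especially if the current approaches that on bare Nafion.

If it's a wrinkle, keep the device, report the line separately and exclude it from your background region. If it's a tear or crack, use another aperture.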